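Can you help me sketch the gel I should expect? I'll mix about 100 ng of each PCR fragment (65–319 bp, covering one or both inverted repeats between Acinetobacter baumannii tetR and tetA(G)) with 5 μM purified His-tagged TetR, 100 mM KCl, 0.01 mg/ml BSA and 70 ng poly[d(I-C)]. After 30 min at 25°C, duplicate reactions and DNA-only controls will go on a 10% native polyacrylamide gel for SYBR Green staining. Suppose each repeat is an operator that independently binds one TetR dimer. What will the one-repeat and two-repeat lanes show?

A native gel separates DNA by size and bound protein, so each added TetR dimer slows a fragment further. Assuming 20 µl reactions, you have roughly 25–120 nM fragment against 2.5 µM dimer, enough to fill essentially every operator of typical nanomolar affinity.

Could that much TetR shift DNA regardless of sequence? TetR repressors generally prefer their operators by several orders of magnitude, and 100 mM KCl and the competitor discourage weak complexes, which also tend to dissociate during the run. Some smearing of the longest fragments is possible, but it is unlikely to replace the discrete operator complexes.

Draw each DNA-only lane with one free band. With TetR, the one-repeat fragments should give one shifted band carrying one dimer. The two-repeat fragments should give one dominant, more strongly retarded band carrying two dimers, with little or no singly bound intermediate. Free fragment should be faint or absent in both. Because lengths differ, position each shift relative to its own control. A ladder of free, singly and doubly bound DNA would need subsaturating TetR.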